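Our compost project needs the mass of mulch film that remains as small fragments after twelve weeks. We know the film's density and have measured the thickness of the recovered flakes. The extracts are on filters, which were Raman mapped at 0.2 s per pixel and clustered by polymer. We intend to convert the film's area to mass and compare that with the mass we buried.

The 0.2 s exposure stands out, because it may leave flake margins too noisy to classify.

For flat flakes, mass is m = ρhA, with density ρ, thickness h and area A. A map records only the fraction f of that area whose spectra are assignable. Weak rims and wholly missed flakes both reduce f, so the calculated mass is ρhfA = fm. If f is around a third, which is plausible, two thirds of the remaining fragment mass would appear to have degraded.

A must therefore come from an image. Clamp a lightly loaded filter flat and photograph it in darkfield, giving the smallest flake over 50 pixels. Outline objects by local thresholding, tuned against hand-marked fields. Identify each from about 20 s of Raman signal near its middle, confirming on several that other positions agree. Then m = ρh × (summed optical area of confirmed flakes). Poorly visible flakes may still need slow mapping.

Laboratories disagree about these losses, so overlay your maps and measure f as mapped area over confirmed optical area.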